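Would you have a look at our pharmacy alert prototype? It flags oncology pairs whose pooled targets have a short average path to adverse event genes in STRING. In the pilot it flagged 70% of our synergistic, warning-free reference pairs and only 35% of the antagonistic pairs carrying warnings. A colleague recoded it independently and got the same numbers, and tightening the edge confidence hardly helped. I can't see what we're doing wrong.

Your code is probably fine, and the likeliest problem is treating a short path as risk. Synergistic, warning-free oncology pairs tend to lie closer than antagonistic pairs with warnings to both cancer and adverse event genes. A plausible but unproven reason is that they hit heavily studied hubs, which are close to nearly everything in STRING. Recoding would reproduce that bias, and hubs remain hubs at higher edge confidence.

You can test this in an afternoon by replacing the adverse event genes with random sets matched for size and degree. If you still get roughly 70% and 35%, the alert is responding to connectivity. To adjust for it, score each pair as a z-score against 1,000 randomizations matching both targets and adverse event genes, trying a cutoff of -2 only if the reversal disappears. Use each target's distance to its nearest adverse event gene, and score each drug and event separately too, because pooled averages can bury one dangerous target. STRING's physical network without text mining is also a better basis for paths.

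If the reversal appears only with the real lists, they probably overlap the pathways that make the drugs work, such as apoptosis and DNA repair. Check whether your score tracks proximity to cancer genes. If so, adjust for that and narrow the lists to genes with causal evidence for specific toxicities.

For a better score, measure which genes the targets preferentially reach. Run a random walk with restart (probability 0.5) from the pooled targets, rank the non-seed genes and keep those above the curve's elbow. Then run positive-tailed enrichment against separate cancer and adverse event sets. General toxicity and liver injury tend to point the right way, but cardiotoxicity and neurotoxicity can stay reversed.

The reference set may also be asking the wrong question. Synergy and antagonism describe efficacy, while many warnings arise from CYP inhibition, transporters or off-target hERG block, which therapeutic target lists often miss. Sort the warnings by mechanism and see whether the misses concentrate there. Then compare pairs with and without warnings regardless of synergy, using clinically tolerated combinations as negatives, since a pair with no warning may simply be unstudied.

Keep the alert out of clinical use for now, and don't invert it. Either new score may still miss many adverse pairs, so test it within each cancer on held-out drugs against simple rules built from a curated interaction database and overlapping label toxicities. If it adds nothing, let those rules drive the alerts.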